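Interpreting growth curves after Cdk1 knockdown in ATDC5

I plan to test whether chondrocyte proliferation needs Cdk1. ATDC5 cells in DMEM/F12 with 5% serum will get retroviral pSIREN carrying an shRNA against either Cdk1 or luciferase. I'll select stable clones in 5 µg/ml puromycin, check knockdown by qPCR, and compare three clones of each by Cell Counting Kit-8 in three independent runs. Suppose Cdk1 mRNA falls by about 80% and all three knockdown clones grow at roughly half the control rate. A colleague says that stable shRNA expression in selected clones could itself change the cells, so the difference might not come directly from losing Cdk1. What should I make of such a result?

A cell in this experiment is infected, survives puromycin, grows alone into a colony and makes hairpin RNA for weeks. Any of this could alter it, but a luciferase control cell has the same history. To explain the result, chance clonal differences would have to halve growth in all three knockdown clones while sparing all three controls, which is unlikely. Selection also favours cells that cope best with little Cdk1, so adaptation would tend to shrink the difference.

The one experience the controls do not share is the hairpin sequence, which could silence another transcript in every knockdown clone. That unintended target would have to account for most of the slowing. This is possible, but Cdk1 is the kinase that drives mitotic entry, Cdk2 cannot replace it there, and an 80% loss of its message is a sufficient and much likelier explanation.

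On the assay day, the cell is still making the hairpin and probably lingering in G2, growing larger while it waits. It may therefore reduce more CCK-8 reagent than a control cell does. This could shift the apparent rate, but would tend to understate the shortfall in cell number.

The result should be read as good evidence that ATDC5 cells need Cdk1 to proliferate at their normal rate. The colleague's concern is largely met by the matched control and the agreement among clones. The halving describes partial depletion, with residual Cdk1 probably supporting the remaining growth. A second hairpin or an shRNA-resistant rescue would confirm sequence specificity.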